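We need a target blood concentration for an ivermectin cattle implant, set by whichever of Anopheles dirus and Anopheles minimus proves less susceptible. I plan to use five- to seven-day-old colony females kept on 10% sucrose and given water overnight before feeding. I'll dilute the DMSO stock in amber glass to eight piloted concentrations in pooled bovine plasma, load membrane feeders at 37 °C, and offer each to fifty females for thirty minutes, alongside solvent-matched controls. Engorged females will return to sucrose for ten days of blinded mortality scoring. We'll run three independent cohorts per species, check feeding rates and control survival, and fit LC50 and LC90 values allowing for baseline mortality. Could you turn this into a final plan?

Most of your design can stand, but the meal needs attention, because you are dosing plasma to set a target for mosquitoes that will drink whole blood. Ivermectin is heavily protein bound and tends to sit mainly in plasma, so equal concentrations in the two fluids do not describe the same exposure in a cow. Removing red cells also removes most of the meal's protein, which can change fluid retention, digestion, drug uptake and survival. The risk is a precise LC90 that transfers poorly to cattle. I cannot confidently predict the size or direction of the shift, and it need not be equal in the two species.

Your checks would not necessarily reveal this. Anophelines can engorge on plasma and then live well on sucrose, so feeding rates and control survival could look fine while all three cohorts share the same bias.

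The other concerns are less persuasive. Amber glass limits light damage and adsorption during dilution, and plasma proteins should keep the drug in solution through a thirty-minute feed. Matched controls cover DMSO toxicity, selecting engorged females keeps nonfeeders from counting as survivors, and ten days should capture most delayed deaths. Eight piloted concentrations across three cohorts should support the fits, though LC90 will be less precise than LC50.

For the final plan, replace the plasma with fresh, pooled, defibrinated whole blood from cattle with no recent antiparasitic or insecticide treatment, including for the controls, and mix it gently before loading. Keep your mosquito preparation, feeding, blinded scoring, replication and analysis as written. Take the higher of the two species' ten-day LC90 values, with its confidence interval, as the working concentration the implant must sustain, and state it in nanograms per milliliter of whole blood.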